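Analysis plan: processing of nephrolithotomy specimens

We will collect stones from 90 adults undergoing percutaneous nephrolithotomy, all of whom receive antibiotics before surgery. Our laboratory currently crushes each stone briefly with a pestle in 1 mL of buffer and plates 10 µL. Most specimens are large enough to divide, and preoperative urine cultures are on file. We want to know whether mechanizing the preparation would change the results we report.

Culture-positive stones can carry counts close to the plating limit. Here one colony represents 100 CFU/mL, so slightly poorer release of organisms can turn a positive into a negative. The primary outcome will therefore be any growth, since comparing counts only where both portions grow would discard the stones that matter.

Mass-matched fragments will be randomized to the pestle or to one 15-second bead-beating cycle with metal beads at about 8,000 rpm, each in 1 mL. Blood and MacConkey plates will be incubated at 37°C in 5% carbon dioxide for 48–72 hours, and every colony type will be identified.

With b stones positive only after beating and c only after grinding, we will report the gain as (b − c)/n among n stones and apply the exact McNemar test. Overall agreement will be secondary because it can conceal one-sided misses.

We expect brief grinding to miss roughly a quarter of positives, although that estimate is provisional. Each disagreement will be checked against fragment masses, processing blanks and the patient's urine isolates.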